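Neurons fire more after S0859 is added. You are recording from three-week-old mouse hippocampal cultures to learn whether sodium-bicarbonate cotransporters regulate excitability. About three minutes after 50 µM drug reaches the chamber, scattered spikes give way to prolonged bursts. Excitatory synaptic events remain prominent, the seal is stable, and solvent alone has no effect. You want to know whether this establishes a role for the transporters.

Suspect disinhibition first. This dose can abolish postsynaptic GABA-A currents while sparing excitation, which solvent controls cannot reveal. The evidence is limited, so check your own cells.

Apply 30 µM isoguvacine before, during and after treatment, recording whole-cell at several voltages with tetrodotoxin, fixed chloride and strongly buffered pH. Fit I = g(V − E_GABA). If g falls beyond vehicle rundown, test whether a matched gabazine block causes similar bursts.

Credit the transporters only if a manipulation that preserves GABA-A conductance, such as a verified knockdown, reproduces the bursting. Until then, report both explanations.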